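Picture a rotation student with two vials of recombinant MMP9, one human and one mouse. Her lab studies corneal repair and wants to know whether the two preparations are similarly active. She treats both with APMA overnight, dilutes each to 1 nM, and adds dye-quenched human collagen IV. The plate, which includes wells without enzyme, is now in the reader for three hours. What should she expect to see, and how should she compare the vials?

A fluorescence trace reports on an enzyme and its substrate together. On human collagen IV at this concentration, expect human MMP9 to climb and mouse MMP9 to stay with the blank, even when the mouse enzyme is active. She could end up discarding a perfectly good vial. She should compare the preparations on DQ-gelatin or a quenched peptide, which both cleave. Working where rate is proportional to enzyme, she subtracts the blank slope and divides by enzyme concentration. Evidence for the mouse failure is thin, so running gelatin beside collagen also lets her confirm it.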